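To find mutant cells in a fly ovary, geneticists arrange for them to glow green on losing a repressor. In older egg chambers, non-mutant cells can glow too, probably because the repressor is overwhelmed, and strong defects look weak.

Likewise, a genetic label for touch-sensing Merkel cells in mouse skin can mark mostly other cells in the mouth, whose pressure responses are then miscredited. Both labels acquire extra bearers outside the setting where they earned trust.

**Exercise**

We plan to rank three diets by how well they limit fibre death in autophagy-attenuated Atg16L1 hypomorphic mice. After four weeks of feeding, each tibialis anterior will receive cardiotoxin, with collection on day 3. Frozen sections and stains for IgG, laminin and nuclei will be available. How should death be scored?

**Solution**

Any death marker here must work in altered tissue, where other cells may share it. IgG entry corresponds to the green glow, and injured mutant muscle to the older chamber. Living but permeable fibres would inflate the count, so a diet that merely tightened membranes could win.

In this line, fibres across most of a section can admit IgG and internalise dystrophin, yet apparently survive. Score whole sections blind. Call positive fibres leaky if they have normal size and shape, peripheral nuclei and no surrounding infiltrate. Rank diets on necrotic fibres, which are positive, infiltrated and typically small or irregular. Add day 6 animals for each diet: survival predicts full-sized, IgG-negative fibres with peripheral nuclei in the corresponding region.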